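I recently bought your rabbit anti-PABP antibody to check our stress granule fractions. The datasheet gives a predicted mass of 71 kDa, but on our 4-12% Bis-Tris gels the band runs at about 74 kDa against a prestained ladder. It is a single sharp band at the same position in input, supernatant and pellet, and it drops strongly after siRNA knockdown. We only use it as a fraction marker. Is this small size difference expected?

Yes, a band at about 74 kDa is entirely consistent with PABP, and you can keep using the antibody as your fraction marker.

The 71 kDa figure is calculated from the amino acid sequence, while apparent mass depends on the protein, gel and running buffer. Prestained markers are also approximate, because the attached dye alters their migration, so a difference of about 4% is well within normal variation. Your single sharp band and its strong reduction after siRNA are much better evidence of identity than an exact size match.

No further validation is needed for this use. When reporting it, you can describe the band as PABP (predicted 71 kDa, observed about 74 kDa) and keep the knockdown blot handy for reviewers.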